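An abundant protein can seem inert simply because it is in the wrong part of the cell. Macrophages can be full of the channel CALHM6, yet release no detectable ATP through it when calcium is withdrawn, a treatment that opens a related channel. It probably sits internally until the cells are activated. Any assay at the cell surface risks such a miss.

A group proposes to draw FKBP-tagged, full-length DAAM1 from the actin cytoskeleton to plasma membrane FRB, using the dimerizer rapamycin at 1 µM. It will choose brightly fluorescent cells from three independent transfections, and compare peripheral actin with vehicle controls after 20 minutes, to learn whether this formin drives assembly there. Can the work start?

Brightness shows how much protein exists, but only the share that reaches the test site can contribute. DAAM1 is in much the same position as the hidden channel. With rapamycin alone, little gets to the surface, apparently because actin holds it back, and the group would dismiss an active formin.

Whereas the macrophages need stimulating, these cells need their actin temporarily taken apart. Amend the protocol to combine the rapamycin with 500 nM latrunculin A for about 15–20 minutes. When actin foci and membrane recruitment are both visible, wash out the latrunculin with warm medium containing 1 µM rapamycin. Give the vehicle controls the same pulse and washes without rapamycin, and film regrowth immediately in both.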